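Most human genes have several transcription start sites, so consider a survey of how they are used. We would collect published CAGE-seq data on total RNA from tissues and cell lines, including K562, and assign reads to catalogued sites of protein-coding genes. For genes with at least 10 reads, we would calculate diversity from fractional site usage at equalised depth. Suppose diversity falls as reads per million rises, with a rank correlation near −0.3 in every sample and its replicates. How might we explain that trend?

We would read the trend as showing that highly expressed genes concentrate initiation at one or a few sites, while weakly expressed genes spread it more evenly. One explanation is that many minor starts reflect imprecise initiation, which selection suppresses more strongly where a gene is transcribed heavily and the waste is greater. Another is that strong core promoters both raise output and position the polymerase more precisely.

We might wonder whether read counts alone could produce the pattern, since abundant genes are sampled more thoroughly. However, sparse sampling misses rare sites and lowers apparent diversity, so it would make weakly expressed genes look less diverse, which is the opposite of what we see. We have also equalised depth, and the recurrence across samples and replicates makes chance implausible.

We would therefore accept the trend as a real, modest relationship. Although the correlation does not choose between selection and promoter architecture as its cause, the straightforward reading holds: more highly expressed genes tend to use their start sites more selectively.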